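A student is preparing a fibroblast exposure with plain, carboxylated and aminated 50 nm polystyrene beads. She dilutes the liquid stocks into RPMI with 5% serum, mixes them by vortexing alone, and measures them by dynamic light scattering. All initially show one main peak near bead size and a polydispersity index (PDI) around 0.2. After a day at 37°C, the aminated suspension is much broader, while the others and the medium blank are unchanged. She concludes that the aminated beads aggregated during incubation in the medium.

Light scattering sizes come from fluctuations in scattered light as particles diffuse. Clusters move more slowly than single beads and scatter much more strongly, so their formation shifts the distribution toward larger sizes and usually raises the PDI.

**Question 1. Could her preparation have created the aggregates?**

That concern arises when aminated beads are sonicated in serum-containing medium. Sonication can aggregate them even at settings that suit plain and carboxylated beads, and an unsonicated aliquot is then needed before the medium is blamed. Her suspensions were only vortexed, so that cause is absent. They also started well dispersed. Her reading is right, and adding a sonicated comparison would not help explain the change.

**Question 2. How should she document the change?**

She should carry out an ordinary stability check. First, she prepares fresh suspensions of all three types in the same way, with a medium blank. Second, she records size distributions and PDI immediately. Third, she holds the samples at 37°C and measures them again at every planned cell readout, including the last. Fourth, she repeats this with independent preparations, since the rate of drift may differ among bead sources and media. Finally, she examines early and late samples by electron microscopy. Scattering from small particles grows roughly as diameter to the sixth power, so a broad distribution need not mean that most beads have clustered.

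**Question 3. How should she run and interpret the exposure?**

She should keep vortexing, prepare the aminated suspension just before use, and dose the cells as planned. Early readouts compare similarly dispersed beads. By 24 hours, the aminated group differs in aggregation as well as in surface chemistry, which may change delivered dose and uptake. She should report the sizing data beside the cell results and allow for that drift when explaining late differences.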